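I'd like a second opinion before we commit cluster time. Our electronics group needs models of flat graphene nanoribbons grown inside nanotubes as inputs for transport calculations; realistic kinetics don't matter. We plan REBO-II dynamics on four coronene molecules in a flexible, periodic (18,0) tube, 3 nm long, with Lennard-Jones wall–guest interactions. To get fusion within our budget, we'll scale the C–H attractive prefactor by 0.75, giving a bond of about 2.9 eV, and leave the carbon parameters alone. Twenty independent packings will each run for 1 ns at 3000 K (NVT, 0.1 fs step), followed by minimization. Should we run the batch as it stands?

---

You need flat ribbons with hydrogen on their edges, so the question is whether speeding up fusion also changes the product. The 0.1 fs step is short enough for hydrogen at 3000 K, and a defect-free tube should survive a nanosecond. Unrealistic rates are harmless for your purpose.

The weakened bond does more than change rates, though. The hydrogens you want removed for fusion are chemically the same as those that must stay to keep the ribbon's edges from bonding. At 2.9 eV and 3000 K, with an attempt frequency of 10¹³ to 10¹⁴ per second, I estimate a bond lifetime of roughly one to several nanoseconds, before counting abstraction. Meanwhile H₂ keeps its 4.5 eV bond, so a free hydrogen gains about 1.6 eV by pulling off another. I would expect extensive stripping with little repassivation.

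What would 96 largely bare carbons do in there? An (18,0) tube is about 1.41 nm across. Subtracting a graphitic gap on each side leaves about 0.73 nm, almost ideal for an inner tube or elongated cage. Curling up would eliminate the dangling bonds, and minimization would not undo it. All twenty packings share this bias, so their agreement would prove little.

I would not run the batch as it stands, because curled fragments and cages seem considerably more likely than flat ribbons. Since the growth history doesn't matter, build hydrogen-terminated armchair ribbons directly inside the tube and relax them with unmodified REBO-II and your wall interaction. Their repeat of about 0.43 nm matches the zigzag host, so seven repeats fit your cell.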